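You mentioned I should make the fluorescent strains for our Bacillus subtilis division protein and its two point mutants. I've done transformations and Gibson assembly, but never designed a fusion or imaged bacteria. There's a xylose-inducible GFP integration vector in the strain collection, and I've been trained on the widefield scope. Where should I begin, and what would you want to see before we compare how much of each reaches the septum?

Begin by finding out which end of your protein tolerates a tag, from published fusions or a predicted structure, and check that your vector puts GFP there. If it's unclear, build both with wild type first. Use a flexible linker of about ten residues, a monomeric GFP such as msfGFP, and a good Bacillus ribosome binding site. For a membrane protein, keep GFP cytoplasmic.

Assuming the vector targets amyE, confirm integration by PCR and loss of the halo on starch plates stained with iodine, then sequence the insert. Ideally, delete the native gene, keeping xylose present if it's essential, because untagged protein can compete with mutants or carry them to the septum. If a mutant can't support growth, deplete an IPTG-controlled wild-type copy instead.

For imaging, try 0.05, 0.1 and 0.5% xylose in glucose-free medium, since glucose represses the promoter, and take the lowest level that rescues. Grow at 30°C to an OD600 of about 0.3, and put 1 µl on a 1.2% agarose pad made in defined medium, as LB fluoresces. Use the 100x oil objective, starting around 500 ms, with FM4-64 at about 1 µg/ml to mark septa. Image within 15 minutes, because oxygen-starved cells can mislocalize division proteins.

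Before comparing, I'd want to see the following:

- The wild-type fusion gives normal growth and cell length as the only copy.
- An anti-GFP blot shows similar full-length amounts of all three, since free GFP mimics poor recruitment.
- Septal signal clearly exceeds an untagged control without saturating.

Then use identical settings to measure background-subtracted septal signal as a fraction of whole-cell signal in MicrobeJ, with about 200 cells from each of three cultures. Compare similar division stages, and report the fraction of cells with a band too. If xylose expression is too uneven, move the fusions to the native locus.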